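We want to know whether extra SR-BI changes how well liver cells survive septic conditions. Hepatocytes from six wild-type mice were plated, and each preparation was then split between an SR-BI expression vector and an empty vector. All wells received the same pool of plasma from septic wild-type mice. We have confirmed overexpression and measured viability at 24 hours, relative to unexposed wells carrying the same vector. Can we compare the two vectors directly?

Start from what can make survival differ. In a living mouse, excess hepatic SR-BI can deprive the adrenals of HDL cholesterol and blunt corticosterone output during sepsis. Survival then reflects hormone supply too, so every genotype needs steroid and vehicle arms.

Here, overexpression began after plating, and all wells share one plasma pool. No adrenal gland lies between the vector and the outcome, so the ordinary comparison holds. Subtract empty-vector viability from SR-BI viability for each donor, run a paired t test, and report the mean difference with its confidence interval.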